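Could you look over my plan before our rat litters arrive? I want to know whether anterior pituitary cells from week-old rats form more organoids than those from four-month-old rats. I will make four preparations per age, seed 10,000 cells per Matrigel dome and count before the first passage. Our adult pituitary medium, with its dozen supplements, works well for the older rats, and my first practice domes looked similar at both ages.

A quick "no age difference" could hide a large neonatal advantage. In mice, factor-rich adult medium suppresses pup organoids, while a reduced medium greatly raises their yield without detectably changing adult yield.

Split every preparation, at both ages, between complete medium and your supplemented base containing only RSPO1, EGF, SB202190 and cholera toxin at your usual doses. Compare ages within each medium. Make reduced medium the main comparison if pup yield rises and adult yield holds. The recipe rests on limited mouse evidence, so if rats respond differently, omit factors singly and retest the necessary ones together.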